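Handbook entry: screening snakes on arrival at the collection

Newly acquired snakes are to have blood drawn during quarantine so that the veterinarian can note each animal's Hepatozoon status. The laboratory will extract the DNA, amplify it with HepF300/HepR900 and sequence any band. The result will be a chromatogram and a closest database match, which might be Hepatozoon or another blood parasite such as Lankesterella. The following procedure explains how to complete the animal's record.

It is customary to copy the top match onto the record and mark other parasites negative, but identifying one does not rule out another. Clean eimeriorinid traces can conceal Hepatozoon. The evidence comes from a few Podarcis lizards, and we follow the same rule for snakes.

1. Write "eimeriorinid present, Hepatozoon undetermined" for any Lankesterella or Schellackia match, so that nobody mistakes it for a negative.

2. Run that extract in melt-curve qPCR with JM4_F/JM5_R, because the melt can show both parasites. Add a blank to catch contamination and a known Hepatozoon positive to confirm that the assay works.

3. Compare the peaks with our Hepatozoon standard, near 81°C. Ignore amplification as evidence by itself, since the eimeriorinid could cause it. Confirm any added peak, some 1–2.5°C higher, by sequencing.

4. If no Hepatozoon appears, test a second blood extract, because one extract misses some light infections and these matter in quarantine.

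5. Report a co-infection if either extract gives the Hepatozoon peak or sequence. If neither does and the controls work, report "Hepatozoon not detected".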